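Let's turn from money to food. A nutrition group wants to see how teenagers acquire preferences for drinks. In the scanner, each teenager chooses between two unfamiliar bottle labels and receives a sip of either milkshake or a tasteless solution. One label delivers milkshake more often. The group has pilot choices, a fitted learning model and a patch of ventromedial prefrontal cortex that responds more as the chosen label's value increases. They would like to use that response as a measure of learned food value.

Have the teenagers rate their confidence on every trial, and make that rating compete with value for the brain signal. Why? Think about what happens as you learn which label brings milkshake. The label becomes more valuable, and you become more certain that you are picking correctly. This part of cortex is associated with both, so the supposed food signal might be the feeling of getting it right. You cannot recover that feeling from speed or percentage correct. You have to ask.

So, after the choice and before the sip, they report their chance of having taken the better label, from fifty to a hundred percent. Convert ratings and chosen values to z-scores within each teenager and run, or you will be comparing slopes in different units. Attach both to label onset in one GLM, with automatic orthogonalisation switched off. In a region defined from separate data, test each slope and their paired difference.

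If value holds up, you have evidence for value beyond confidence. If it fades, be cautious. The evidence separating these accounts is thin, and asking for ratings might itself change what the region computes.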